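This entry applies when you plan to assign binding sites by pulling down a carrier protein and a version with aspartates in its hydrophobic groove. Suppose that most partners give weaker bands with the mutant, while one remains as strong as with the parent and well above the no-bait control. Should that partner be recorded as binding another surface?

That assignment would be premature. Human TRC40 keeps golgin-84 despite groove aspartates, possibly by attracting its transmembrane histidine, yet loses much of it with lysines there. Your groove could conceal a similar partner. Whatever the partner's sequence, make the lysine mutant at the same positions. Blot parallel pull-downs of empty vector, parent and both mutants from cytosol without detergent or crosslinker, and normalize to bait. If both mutants keep the partner above background, pursue another surface as a working hypothesis. If either loses it, record it as groove-sensitive.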